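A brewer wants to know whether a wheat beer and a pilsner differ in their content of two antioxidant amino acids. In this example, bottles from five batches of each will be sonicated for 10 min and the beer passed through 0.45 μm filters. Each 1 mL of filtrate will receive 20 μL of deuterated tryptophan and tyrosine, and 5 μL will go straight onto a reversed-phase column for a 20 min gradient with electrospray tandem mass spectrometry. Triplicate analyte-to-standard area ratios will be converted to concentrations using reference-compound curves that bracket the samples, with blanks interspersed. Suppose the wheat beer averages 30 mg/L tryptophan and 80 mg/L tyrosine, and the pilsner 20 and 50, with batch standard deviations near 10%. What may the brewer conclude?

Let's follow a tryptophan molecule out of the bottle. It first spends ten minutes being sonicated and then crosses a filter, all before its standard arrives, so losses here go uncorrected. Could it oxidise or stick? Ordinary degassing produces few radicals compared with the roughly 100 to 150 micromolar tryptophan present, and free amino acids pass readily through these filters. We would need to lose a third, from the pilsner alone, to create this gap. That is implausible for tyrosine too.

Next it meets its deuterated twin, and they share the vial, column and spray. Wheat beer and pilsner may suppress ionisation differently, but both partners experience that suppression, so it cancels in our ratio. Deuterium can shift retention slightly, yet the peaks should overlap far too closely to generate a 50 to 60% difference for both compounds.

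So we can conclude that this wheat beer contains about 1.5 times the free tryptophan and 1.6 times the free tyrosine of this pilsner, or about 10 and 30 mg/L more. Both gaps comfortably exceed batch variation. The finding applies to these two products and these free amino acids, with overall antioxidant capacity being a separate measurement.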